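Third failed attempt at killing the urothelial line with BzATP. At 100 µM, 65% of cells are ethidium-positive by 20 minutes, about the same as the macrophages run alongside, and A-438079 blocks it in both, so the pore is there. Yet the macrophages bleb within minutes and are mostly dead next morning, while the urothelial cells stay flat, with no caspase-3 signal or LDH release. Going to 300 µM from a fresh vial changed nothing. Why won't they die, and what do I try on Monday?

They may not be forming the large pore. Ethidium is small enough to enter cells that exclude bigger dyes, so matching the macrophages at 20 minutes doesn't establish it, even with A-438079 block. Alternatively, they have a working pore but lack the machinery that makes it lethal in macrophages, including caspase-1 and gasdermin D. Also, percent positive can hide a much smaller flux per cell, and ectonucleotidases may cut the exposure short. More BzATP is unlikely to help.

On Monday, image ethidium and the larger TO-PRO-3 in parallel wells of both cell types, with 100 µM BzATP plus vehicle and A-438079 controls. Compare onset times and uptake rates per attached cell. Much slower initial uptake points to fewer active receptors or restricted permeability.

If only the macrophages admit TO-PRO-3, even beyond 20 minutes, report ethidium permeability without a detectable large pore. Truncated P2X7 is one unproven explanation, so blot with an antibody that doesn't need the C-terminus.

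If both dyes enter, test recovery. Stimulate for 20 minutes and add dye 30 minutes after washout. Only the urothelial cells resealing supports tolerance. In another set, leave the agonist on and add dye at two hours. If uptake has stopped but fresh BzATP restores it, try replenishing every two hours for six hours. Use your uptake buffer with a buffer-only control, since serum and divalent cations weaken the response.

Return them to medium and count survivors at 24 and 48 hours, including 1 µM staurosporine and detergent lysis to validate the caspase and LDH readouts. If they admit both dyes and still survive, I'd report pore formation without death and blot for caspase-1 and gasdermin D.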